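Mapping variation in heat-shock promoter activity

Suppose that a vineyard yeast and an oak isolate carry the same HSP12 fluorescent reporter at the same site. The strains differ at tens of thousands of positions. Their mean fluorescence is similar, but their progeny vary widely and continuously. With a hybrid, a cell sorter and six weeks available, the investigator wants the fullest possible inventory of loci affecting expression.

Take the population through three meioses without selection before sorting it. Similar parents can carry many increasing and decreasing alleles, and after one meiosis, neighbors usually remain together. Sorting then acts on each block's net effect, which may be almost zero.

A locus of effect a beside one of effect b appears to have effect a + b(1 − 2R). For close loci, the recombinant fraction after n meioses is R ≈ r(n + 1)/2, where r is the single-meiosis value. Three meioses therefore roughly double the signal from an equal and opposite pair, and also sharpen peaks. Repeated sorting mostly strengthens what recombination has exposed.

1. Sporulate the hybrid.
2. Isolate spores, mate them randomly in bulk, and sporulate again. Do this twice, keeping populations large and unselected so that alleles are not discarded with their neighbors.
3. Collect over a million haploids of one mating type, using a fluorescent mating-type marker.
4. Sort about 100,000 cells from each 5% tail of size-corrected fluorescence.
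5. Regrow for about 20 hours and re-sort each pool in its own direction, twice. If time is short, sacrifice these sorts before any meiosis.
6. Sequence both pools, plus controls taken before and after a sort that ignores fluorescence.
7. Calculate G = 2Σ O ln(O/E) from observed and expected counts in each variant's allele-by-pool table. Attach the sign of the frequency difference to keep opposing neighbors distinct.
8. Smooth with a tricube kernel over roughly 40 kb, and call maxima and minima. Choose a threshold by dividing control peaks by experimental peaks to estimate the false discovery rate, trying absolute values of 5 and 10 first.

The evidence is narrow, cancellation is inferred indirectly, and three meioses may not be optimal. Expect less benefit with a few large, unlinked loci. Because laboratories report mixed results, compare against a one-meiosis sample, and check that an independent replicate overlaps your peaks more than permuted positions do.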